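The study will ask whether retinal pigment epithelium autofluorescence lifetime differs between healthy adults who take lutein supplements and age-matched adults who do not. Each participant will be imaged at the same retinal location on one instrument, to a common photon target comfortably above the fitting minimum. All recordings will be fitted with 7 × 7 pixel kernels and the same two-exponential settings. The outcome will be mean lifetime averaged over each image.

We will lock the kernel size and fitting settings and apply them unchanged to every participant. Valid pixel lifetimes will be averaged within each image, and repeat images averaged to give one value per person.

The choice of analysis can imitate a group effect when one group is fitted from pooled whole-cell decays and the other from pixel kernels, since whole-cell fits give longer mean lifetimes in this tissue. That offset is not uniform across laboratories and can vary with photon count and algorithm, so a study combining the methods should measure it locally. In this design, both groups share one method and one photon target, and no per-cell fits enter the comparison. There is thus no offset between methods to mistake for an association with lutein. The outcome also makes no use of individual cells' fitted components.

We will therefore retain the pixel analysis, compare participant values between the groups with adjustment for age, and report the difference with its 95% confidence interval.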